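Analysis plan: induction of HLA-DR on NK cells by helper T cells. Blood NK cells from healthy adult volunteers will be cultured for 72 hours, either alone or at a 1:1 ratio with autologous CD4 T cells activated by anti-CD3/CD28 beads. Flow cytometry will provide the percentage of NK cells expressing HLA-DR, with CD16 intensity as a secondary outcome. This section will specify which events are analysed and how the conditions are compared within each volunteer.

NK cells will be defined by a tracking dye applied before co-culture. Under these conditions, approximately 5–40% of NK cells become CD3-positive and many show dim CD4 staining. A CD3−CD4− definition would omit these cells from mixed wells while capturing nearly all NK cells in control wells, so the arms would not represent the same population.

1. An aliquot of each NK isolate will be stained to confirm purity. Residual T cells take up the dye and could otherwise be mistaken for NK cells.
2. The isolate will be labelled with 5 µM CFSE for 10 minutes at room temperature, washed, and then split between the arms. The T cells will remain unlabelled.
3. At 72 hours, clumps will be dispersed and the cells stained for viability, CD3, CD4, CD56, CD16, NKp46 and HLA-DR.
4. Both arms will be gated successively on singlets, live cells and CFSE-positive cells. No event will be excluded for being CD3-positive or CD4-dim.
5. The unlabelled T cells will serve as the reference for bright CD4 staining. CFSE-positive events reaching that level will be tallied separately as suspected NK–T doublets or contaminants.
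6. The HLA-DR-positive percentage and median CD16 intensity will be obtained from the remaining cells. Each volunteer's effect will be the co-culture value minus the NK-only value, and the mean effect will be reported with a 95% confidence interval.

CD3 and CD4 staining within the NK gate will be reported descriptively. It will not be used to classify cells as having touched a T cell. The CD3 probably passes across during contact, but bound vesicles or debris remain alternatives, and the origin of the CD4 has not been identified.

The dye gate is chosen because it clearly distinguishes the cell types and retains NK cells that lineage exclusion removes. How far, and in which direction, that exclusion would move an activation outcome remains undetermined. All primary and secondary comparisons will use the CFSE-defined population.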